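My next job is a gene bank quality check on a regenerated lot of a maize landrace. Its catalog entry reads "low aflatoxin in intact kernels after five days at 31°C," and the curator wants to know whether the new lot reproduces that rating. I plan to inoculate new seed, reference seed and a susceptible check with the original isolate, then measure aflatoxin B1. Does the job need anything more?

The rating specifies its temperature, and that settles the design. If I were choosing parents for a hot region, I would add 35°C, because resistance seen at 31°C can vanish there, at least in one accession with one isolate. But the curator is asking only about 31°C, and a hotter result could neither confirm nor overturn that rating.

I will run the original protocol on intact living kernels, with three flasks per entry. If the new lot's toxin stays low alongside the reference while the check's is high, I will sign it off.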